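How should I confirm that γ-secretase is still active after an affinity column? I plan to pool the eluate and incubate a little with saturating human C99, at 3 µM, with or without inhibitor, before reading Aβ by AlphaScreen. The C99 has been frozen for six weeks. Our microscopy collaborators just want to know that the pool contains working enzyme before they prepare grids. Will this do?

The signal in this test arises when enzyme cuts C99 and the released Aβ brings antibody-coated donor and acceptor beads together. A strong signal that disappears when a γ-secretase inhibitor is included in the reaction therefore shows working enzyme.

Substrate storage becomes a concern when you need accurate rates at low C99. In an AlphaScreen assay using solubilized membranes, frozen C99 has been reported to give scattered readings there, especially after more than a week, although activity at saturation remains high. For a Km, you would use fresh protein or first check that low-substrate reactions replicate and dilute proportionally. You are asking only whether activity is present at saturation, so your plan is sufficient.

1. Thaw one C99 aliquot and prepare a common reaction mix that gives 3 µM in your normal assay buffer.
2. Set up triplicate eluate reactions with inhibitor and triplicates with the same volume of vehicle. Include a no-enzyme blank and some extract known to be active, so that you can interpret a negative result.
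3. Incubate all tubes together at 37°C for your usual time, then stop them in the same way.
4. Dilute them equally. Uncleaved C99 competes with Aβ when their shared N-terminal antibody is limiting, and a dilution of more than 600-fold takes it below 5 nM. Add the matching amount of C99 to your Aβ standards.
5. If that leaves too little Aβ to measure, use a smaller dilution and find the linear range with standards containing the higher C99 concentration.
6. Read the plate and compare the vehicle wells with the inhibited wells and the blank.

Use the six-week-old C99, and send the pool to your collaborators if its signal is well above background and the inhibitor removes it.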